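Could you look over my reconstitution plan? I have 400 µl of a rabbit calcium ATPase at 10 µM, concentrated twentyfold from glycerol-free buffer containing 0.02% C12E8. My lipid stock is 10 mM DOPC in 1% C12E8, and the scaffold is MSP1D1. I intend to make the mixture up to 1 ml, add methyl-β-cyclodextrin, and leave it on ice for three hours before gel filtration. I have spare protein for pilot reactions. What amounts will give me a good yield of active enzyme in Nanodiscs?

The most useful change is to replace the three hours on ice with 15 minutes at 30 °C. Although DOPC is fluid on ice, cyclodextrin produces fewer and less uniform discs in the cold. It probably captures detergent faster than cold lipid can exchange, and waiting longer is no dependable remedy.

1. Count the detergent. Your concentrator retains micelles, so assume about 0.4% C12E8. Multiplying by 18.6 gives 7.4 mM, or about 3.0 µmol in 400 µl. Every 10 µl of lipid stock adds another 0.186 µmol.
2. Add about 32 nmol of MSP1D1 to your 4 nmol of enzyme, keeping the buffer free of glycerol. If final detergent ever reaches 0.5–1%, move toward sixteen scaffolds per enzyme and accept more empty discs.
3. Choose the lipid dose with 100 µl pilots, starting from none, because the enzyme may bring enough of its own. Treat these as below, but incubate for 10 minutes.
4. Prewarm the full mixture at 30 °C for 5 minutes.
5. Add equimolar cyclodextrin all at once and mix immediately. With 50 µl of lipid stock, you would need about 3.9 µmol. Avoid an excess, which can strip lipid.
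6. Hold at 30 °C for 15 minutes. Going to 40 °C gains little and risks denaturation.
7. Chill, centrifuge at 100,000 × g for 20 minutes at 4 °C, and run gel filtration cold without detergent.
8. Look for a tall, narrow peak at 280 nm, and confirm on a gel that enzyme and scaffold coelute ahead of empty discs.
9. Resolubilise some discs with detergent and substrate, then compare turnover per enzyme with your starting stock. Low activity in intact discs could simply reflect the lipid.

The temperature advice rests on empty discs, so your gain is uncertain. If warming harms the enzyme, use pilots to find the lowest temperature that preserves both activity and a sharp peak.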